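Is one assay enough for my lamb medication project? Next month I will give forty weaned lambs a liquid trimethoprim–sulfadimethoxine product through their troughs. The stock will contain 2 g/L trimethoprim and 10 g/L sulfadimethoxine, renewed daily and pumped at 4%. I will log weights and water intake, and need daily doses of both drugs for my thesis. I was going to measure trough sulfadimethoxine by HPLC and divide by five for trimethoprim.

The two drugs do not necessarily reach the trough in the proportions you put in the tank. Most of the trimethoprim can be lost while sulfadimethoxine is near target, so dividing by five could overstate it more than tenfold. This is known for one product and water system at your stock strength and pump setting, though its extent elsewhere is uncertain. Precipitation is the leading explanation, given trimethoprim's water solubility of about 0.4 g/L, but binding to pipes or biofilm has not been excluded.

Here is what I would do.

1. Sample several troughs just before each renewal, then at 1, 4, 8 and 12 hours. Sulfadimethoxine delivery can be erratic too.
2. Assay both drugs. Your targets are 80 mg/L trimethoprim and 400 mg/L sulfadimethoxine.
3. For each drug, sum concentration × litres consumed across the day and divide by total lamb weight. Write "not determined" for anything unassayed.
4. Keep sampling after the course, since trimethoprim can remain in troughs for days.

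If your thesis needs trimethoprim, keep fresh stock in clean glass at barn temperature for 12 hours, along with a fully dissolved control at trough strength. Centrifuge both, then measure trimethoprim in the supernatants and same-batch trough water against their respective targets.

- A low control means you should check the assay, storage and product.
- A good control with low stock supernatant shows loss without pipes, so try weaker stock or another product.
- If only the trough is low, inspect the pump and try cleaning the lines.
- If all three are fine, retest before renewal.

Reassay after any adjustment, as none is an established cure. Switching to a 10% pump allows 0.8 g/L stock, which is still twice the solubility in plain water.

Even perfect delivery would probably not restore trimethoprim's effect, because so little of an oral dose reaches a weaned lamb's blood. Sulfadimethoxine alone through a 10% pump usually loses little, apart from occasional large dips. If your project allows it, agree that switch with your vet. Otherwise, budget for both assays.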